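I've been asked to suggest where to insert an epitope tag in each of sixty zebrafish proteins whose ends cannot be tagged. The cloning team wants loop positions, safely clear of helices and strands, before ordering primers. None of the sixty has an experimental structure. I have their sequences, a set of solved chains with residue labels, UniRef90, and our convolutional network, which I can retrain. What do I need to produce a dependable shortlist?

Distant relatives can share a fold while differing in where their helices and strands end. Each PSI-BLAST round brings in more of them, which is probably why late profiles can predict local structure less well. If I keep only round 3 out of habit, I may give up a point or two of accuracy, and more if I iterate further. My insertion sites rest on those residue calls, so I'll use rounds 1 and 2 together.

First I'll search every full sequence, both training chains and fish proteins, with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, writing profiles with `-out_ascii_pssm`. Without the last-round flag, the saved profile would be a round behind. I'll allow thousands of hits, since the top few may be near duplicates, and start with the conventional inclusion E-value of 0.001.

Before launching everything, I'll confirm that a few chains really yield two profiles. Where a search converges early, its first profile can fill both slots.

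Next I'll join the two raw 20-column log-odds blocks to the one-hot encoding, giving 40 profile features per residue. I must avoid the percentage columns, which could cost a couple of points. I'll skip the sigmoid too, because it squeezes strong scores together, though that effect is small and less certain.

Other labs haven't consistently seen the same pattern, so I need my own check. On validation chains, I'll compare the pair with each round alone, and raw scores with sigmoid scores, using several seeds and a bootstrap over chains. If many chains have few hits, I'll try appending round 3 on a subset.

Finally, I'll evaluate once on chains below 25% identity to all training and validation chains, since a much-used validation set can flatter accuracy by two or three points. Then I'll predict the sixty proteins and shortlist positions well inside confident loops. The tagged proteins will still need functional checks.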